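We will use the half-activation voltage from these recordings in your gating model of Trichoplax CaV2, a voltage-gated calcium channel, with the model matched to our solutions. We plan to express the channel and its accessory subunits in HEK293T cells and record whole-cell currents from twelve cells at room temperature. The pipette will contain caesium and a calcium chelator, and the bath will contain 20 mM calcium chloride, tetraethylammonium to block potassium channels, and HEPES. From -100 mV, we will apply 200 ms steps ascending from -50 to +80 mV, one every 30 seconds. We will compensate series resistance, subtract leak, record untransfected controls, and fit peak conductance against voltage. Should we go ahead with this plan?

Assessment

The 20 mM calcium is the first thing that could move the half-activation voltage. Divalent ions screen negative charge on the outer membrane surface, so the voltage sensors need more depolarization to respond, and the midpoint will sit positive of its value in low calcium. That would matter if I transferred the number to different ionic conditions, but the model is matched to these solutions, so the shift belongs in it.

Next I wonder whether ascending steps could confound voltage with recording history. If inactivation carried over between sweeps, later steps would find fewer available channels, flattening the top of the curve and pulling the midpoint negative. However, each 200 ms pulse is followed by about 150 times as long at -100 mV. Even with a recovery time constant as slow as ten seconds, about 95% of the inactivated channels would recover. Rundown is possible over a series lasting several minutes, but the steep part of the curve spans only a few sweeps, and chelation limits calcium-dependent loss. Modest drift should move the midpoint little.

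Voltage error depends on current size. For illustration, 1 nA through 5 megohms produces a 5 mV error, which 80% compensation reduces to 1 mV. That is small against an activation curve spanning tens of millivolts, so the planned compensation should be adequate at ordinary expression levels.

Finally, contaminating currents could distort the apparent reversal potential and therefore the calculated conductance. Internal caesium and external tetraethylammonium suppress potassium currents, subtraction removes linear leak, and untransfected cells will reveal any remaining background. Stepping to +80 mV should cover the plateau even with the calcium shift. If cells scatter by around 5 mV, twelve will give a standard error near 1.5 mV, which is ample precision for a gating model.

I am fairly confident that these recordings will give a half-activation voltage suitable for a model of the channel in these solutions. Go ahead as planned.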